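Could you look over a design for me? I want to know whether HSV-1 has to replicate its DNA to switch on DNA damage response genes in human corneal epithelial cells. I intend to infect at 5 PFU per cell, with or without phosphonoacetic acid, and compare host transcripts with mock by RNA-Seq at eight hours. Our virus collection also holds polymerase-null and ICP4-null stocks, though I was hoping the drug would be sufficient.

The drug suffices if the response survives it and qPCR confirms the block. A loss is harder to read. In fibroblasts, polymerase blocks erase tRNA induction even though nonreplicating ICP4-null virus induces it well. If scarce viral RNA is to blame there, as seems likely, your genes could mislead you in the same way.

Run both mutants beside your planned groups, and add a later harvest in case the response is slow. Measure your host transcripts, viral genomes and total viral RNA throughout, including under drug. For viral RNA, add ERCC spike-ins to 500 ng of total RNA before ribosomal depletion, then calculate viral mapped reads per million spike-in reads.

A response in any verified nonreplicating infection rules out a strict requirement. Silence with ICP4-null virus does not prove one, since that virus makes less RNA overall and is deficient in early and late proteins. If all blocks are negative, try varying the inoculum to match an inducing infection's viral RNA. Include both stocks in the first run.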